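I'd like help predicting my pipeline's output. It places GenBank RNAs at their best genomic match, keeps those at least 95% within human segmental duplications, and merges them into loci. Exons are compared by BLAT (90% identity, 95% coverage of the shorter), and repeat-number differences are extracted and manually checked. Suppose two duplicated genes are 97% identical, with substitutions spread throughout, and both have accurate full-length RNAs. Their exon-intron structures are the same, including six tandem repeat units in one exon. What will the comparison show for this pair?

The tandem repeat is the feature to consider, because similar units can align out of register, and BLAT can then introduce gaps that resemble a gained or lost unit. For that to yield a false difference here, a shifted alignment would have to beat the full-length one and survive your manual check. Both exons contain six units, so the in-register alignment covers everything without gaps at about 97% identity. Shifting by one unit sacrifices matching sequence or requires gaps, and any such secondary hit is easily resolved by counting units between the flanks.

The similarity of the genes should not confuse placement either. A 3% divergence gives roughly 30 distinguishing bases per kilobase, spread along the transcript, so each accurate, full-length RNA will match its own gene best. Provided both lie within your annotated duplications, they will pass the overlap filter and form two separate loci.

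Corresponding exons should then match at around 97% identity with essentially complete coverage, comfortably above your 90% and 95% thresholds. The comparison will show a duplicated pair with the same exon structure and six repeat units in each copy, so no repeat-number difference will be reported.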